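A tube of cattle blood refrigerated after breakfast yields poorer neutrophils by evening. These white cells begin programmed death within hours, even in the cold, so a delayed assay understates their viability and bactericidal response. More generally, cooling a specimen need not halt its internal processes, and the measurement then reflects the wait.

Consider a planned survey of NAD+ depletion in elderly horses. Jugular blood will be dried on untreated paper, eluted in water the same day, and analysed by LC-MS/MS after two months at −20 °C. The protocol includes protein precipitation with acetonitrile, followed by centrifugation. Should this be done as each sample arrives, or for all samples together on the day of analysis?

With the second schedule, the eluate is the waiting tube of blood, and its enzymes may be the process left running. The analogy cannot supply the direction. In human samples NAD+ diminishes on paper but can increase about 1.5- to 2.7-fold in frozen water eluates, probably by enzymatic formation. Horse blood should be suspected of the same, in which case a high reading would not exclude deficiency.

Neutrophils must stay alive, so their only protection is haste, whereas an extract can be inactivated. Precipitate on arrival, using two volumes of acetonitrile per volume of eluate, and freeze afterwards. This prevents the rise in human extracts, but solvent added after storage cannot reverse it. Before the survey, verify in several horses that treated extracts read 85–115% of their starting concentration after two months.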